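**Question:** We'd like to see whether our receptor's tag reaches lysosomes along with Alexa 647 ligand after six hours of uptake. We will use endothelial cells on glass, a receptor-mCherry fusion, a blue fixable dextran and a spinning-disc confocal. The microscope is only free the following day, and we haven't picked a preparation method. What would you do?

**Best answer:** You are looking into an enclosed space, so I'd first ask whether detection needs anything to get in. If it does, poor entry can pass for low abundance. Proteins clumped on beads, for example, are underdetected after room-temperature digestion, possibly because the enzyme cannot penetrate the clumps.

With GFP fusions, lysosomes can look empty after fixation until they are permeabilized. The suspected reason is that neutral buffer doesn't reach the acid-quenched tag. But that requires a tag that needs neutralizing. Yours is mCherry, which remains fluorescent in lysosomes, as does Alexa 647.

So use the ordinary preparation. Pulse with dextran for an hour, chase for six, and run your uptake. Fix in 4% paraformaldehyde for 15 minutes, wash, and store in neutral PBS in the dark. Next day, measure mCherry and ligand in dextran-positive compartments alongside the usual no-ligand and untransfected controls.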